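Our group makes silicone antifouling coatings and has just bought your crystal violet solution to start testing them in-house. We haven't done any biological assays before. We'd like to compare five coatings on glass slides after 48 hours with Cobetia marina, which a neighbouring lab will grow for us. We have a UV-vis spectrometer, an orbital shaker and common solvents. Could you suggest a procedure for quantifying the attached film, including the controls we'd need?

I'd stain the attached film, extract the dye and measure its absorbance at 590 nm. Silicone can take up crystal violet itself, so first run steps 4 to 6 on bacteria-free slides of each coating to check the background.

1. Prepare six slides per coating, four for bacteria and two for sterile medium blanks. Do the same with bare glass, to confirm attachment, and a plain silicone as your benchmark. Keep the coated areas equal.
2. Soak the slides in water for about a week, changing it daily to remove leachables, then equilibrate overnight in sterile artificial seawater. Ask your neighbours to help with disinfection, aseptic handling and waste.
3. Have them dilute a fresh culture to an OD600 of 0.1 in Marine Broth 2216. Cover each slide with a fixed volume, about 20 mL in its own Petri dish, and incubate for 48 hours at 25 to 28 °C and 50 rpm. Measure the broth's final OD600, since poor growth suggests a toxic coating.
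4. Dip each slide gently in three baths of artificial seawater, then air dry. Keep the handling identical, because films detach easily from silicone.
5. Cover with 0.1% crystal violet for 15 minutes, diluting your stock with water if needed and wearing gloves. Dip in water until the rinse is clear, wipe the back and edges with ethanol, dry and photograph.
6. Extract in 10 mL of 30% acetic acid for 15 minutes with shaking. Read against the same solvent, diluting samples that exceed an absorbance of 1.

Subtract each coating's own blank and express the result per unit area, relative to plain silicone. Repeat with three independent cultures before ranking the coatings.

If the blanks approach the test readings, shorten staining to five minutes, or ask your neighbours to measure coverage by fluorescence microscopy with a DNA stain. For fouling-release coatings, also expose a second set to a fixed water flow before staining, since their advantage may only appear under shear.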